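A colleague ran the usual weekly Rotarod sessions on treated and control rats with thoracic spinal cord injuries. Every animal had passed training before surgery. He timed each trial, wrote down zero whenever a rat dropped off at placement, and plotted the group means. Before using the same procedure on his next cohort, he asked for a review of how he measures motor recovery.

Most people would do as he did and, if the error bars looked large, try deleting the zeros. Neither approach works. Even well-trained rats may decline to hold on after injury, so keeping every zero adds noise and dilutes group differences. Deleting them all discards the rats that are most disabled.

He needs a separate record of effort, with the rules settled before the next session. Since the forelimbs are spared, an attempt can be defined as a forepaw grasp with an effort to stay up. A blinded operator judges this before noting the time. Attempts keep their latency, including 0 s for immediate failure. Non-attempts get a rest, a health and grip check, and two retries, after which they are marked as refusals with no latency.

He should average only attempts, tabulate refusals by group and week, and report whether counting refusals as zeros alters the conclusion, since refusal may reflect impairment. This definition has not been validated, so a second blinded person should check it on video. It is unsuitable for injuries that weaken the forelimbs.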